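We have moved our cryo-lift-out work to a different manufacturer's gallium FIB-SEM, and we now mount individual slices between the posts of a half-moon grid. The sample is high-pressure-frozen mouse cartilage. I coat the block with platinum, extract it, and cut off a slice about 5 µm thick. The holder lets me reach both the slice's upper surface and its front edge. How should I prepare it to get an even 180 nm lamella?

A freshly cut slice has a bare top, whatever coating the block had. Polishing through that top, even gently, probably carves its irregularities into the leading face, leaving gaps in the later coating and streaks in the lamella.

First cap the top with organometallic platinum for about 20 seconds. Polish the face through this cap at 1 nA, coat the face for about 60 seconds, and thin.

The evidence comes from one instrument, and other labs report mixed results. Adjust the times on a spare slice and check for unbroken platinum by cryo-TEM.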